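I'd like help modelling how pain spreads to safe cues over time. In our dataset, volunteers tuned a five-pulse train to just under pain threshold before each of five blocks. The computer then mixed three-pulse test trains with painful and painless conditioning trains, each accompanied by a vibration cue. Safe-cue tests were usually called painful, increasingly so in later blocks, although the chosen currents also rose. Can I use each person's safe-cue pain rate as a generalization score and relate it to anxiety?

Data like these can arise without any generalization. People choose a current while controlling and anticipating it, then find it more painful when it is imposed among painful trials. That shift can exceed the combined margin from a subthreshold target and a shorter train. Retuning preserves the mismatch, and ratings can rise while the higher currents seem to indicate habituation. Your score could therefore link anxiety to calibration error.

First, plot current, mean rating and proportion painful by block and cue. Ratings only slightly above threshold can produce mostly painful responses. If currents and ratings increase together, suspect overcorrection during retuning.

Next, subtract each person's safe-cue pain rate from their pain-cue rate within each block, and relate that difference to anxiety. It measures differential conditioning, though it will be compressed in people near ceiling. These data cannot cleanly isolate generalization.

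Before collecting more, pilot two-pulse tests or a lower target in the full task, seeking roughly half painful overall. The bias's cause and size remain uncertain, so estimate the correction locally.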